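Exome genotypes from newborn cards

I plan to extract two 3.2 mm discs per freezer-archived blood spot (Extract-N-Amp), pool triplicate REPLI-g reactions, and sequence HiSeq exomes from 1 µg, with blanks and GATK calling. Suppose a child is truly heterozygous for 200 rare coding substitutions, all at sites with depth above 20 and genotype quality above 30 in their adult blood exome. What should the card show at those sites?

The card and adult blood carry the same germline genome, so the question is whether amplification could lose or alter alleles. Dropout becomes serious when a reaction starts from only a few intact genomes. Two 3.2 mm discs hold roughly 6 µL of newborn blood, or tens of thousands of nucleated cells, and frozen storage preserves their DNA well. Even with modest recovery, a few microlitres of extract should supply hundreds of copies of each allele, and pooling three reactions further evens out random imbalance.

The phi29 polymerase in REPLI-g also proofreads. With so many templates, an occasional error contributes too few reads to overturn a true heterozygous call. Coverage will be somewhat less even than in unamplified DNA, so a few sites, particularly GC-rich ones, may lack enough reads, but these sites are already known to capture well.

The card should show the same heterozygous substitution at nearly all 200 sites, with allele fractions centred near 50%, a handful at most left uncalled, and few or no confidently wrong genotypes.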